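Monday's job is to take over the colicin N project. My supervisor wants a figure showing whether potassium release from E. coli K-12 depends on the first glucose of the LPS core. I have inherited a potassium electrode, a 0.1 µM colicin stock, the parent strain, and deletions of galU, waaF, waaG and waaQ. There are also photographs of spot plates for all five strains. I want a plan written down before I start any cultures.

The usual approach is to treat any glucose-pathway mutant that looks less sensitive on plates as receptor-free. Its flaw is that cutting off a precursor can be leaky. ΔgalU and ΔwaaG both look partly sensitive by growth, yet I should expect nearly normal efflux from ΔgalU and none from ΔwaaG. Relying on ΔgalU could make me dismiss a sugar that matters.

1. I will sort the genes by function. WaaF and WaaG are backbone transferases, WaaQ adds a branch heptose, and GalU supplies UDP-glucose.
2. My safest negative is ΔwaaF, which resists in both assays, while ΔwaaG should serve for short runs. The other two are possible responders. Growth errs the opposite way for ΔwaaQ, which looks sensitive despite reduced efflux.
3. I will pilot every strain for seven minutes at 100 molecules per cell. For five billion cells, that is 100 × 5 × 10⁹ ÷ (6.022 × 10²³) moles, or 0.83 pmol, which is 8.3 µl of stock.
4. I will suspend the washed, mid-log cells in 6 ml at 37°C and allow about five minutes for potassium uptake. Colicin goes in a minute after the baseline settles, with readings every five seconds. Salt stays low, because 300 mM NaCl blocks binding to LPS in vitro.
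5. I will zero traces at addition, subtract untreated drift, and divide each corrected initial slope by the parent's, over at least three independent runs. Only a strain matching its untreated control counts as a non-responder.
6. If ΔgalU responds, I will compare it with ΔwaaG and examine its LPS. Even 1% of a million molecules would exceed my dose a hundredfold, but that remainder is hypothetical until measured.

My legend must state the dose and duration, since ΔwaaG can give a flat trace and still stop growing for a few hours.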